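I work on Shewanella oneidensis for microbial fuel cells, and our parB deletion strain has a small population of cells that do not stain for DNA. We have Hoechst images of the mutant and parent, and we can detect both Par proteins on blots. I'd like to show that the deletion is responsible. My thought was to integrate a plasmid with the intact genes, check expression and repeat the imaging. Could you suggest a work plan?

Take the construction one crossover further, so that your decisive strain has its original locus back. In Pseudomonas aeruginosa parB mutants, integration can bring both Par proteins to apparently wild-type abundance without correcting segregation or motility. This is a narrow observation from one mutant background, and Shewanella may tolerate added copies. Still, a good blot with bad images would leave your question unanswered.

First, place the intact sequence and its flanks in a sacB vector, and save the integrant. Then counterselect, checking by PCR and sequencing that the deletion is repaired and that the backbone and duplication have left.

Image parent, deletion, integrant and repaired cells from the same medium and growth phase. Including the integrant tests whether an added copy suffices in your species. Score 5,000 or more cells before claiming complete recovery. If none lacks DNA, the 95% upper limit is about three divided by the number scored. Use blots and ParB localization as supporting evidence.

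Successful repair implicates the deleted region, including any effects on ParA or neighbors. Failed rescue after verified repair points elsewhere in the genome.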